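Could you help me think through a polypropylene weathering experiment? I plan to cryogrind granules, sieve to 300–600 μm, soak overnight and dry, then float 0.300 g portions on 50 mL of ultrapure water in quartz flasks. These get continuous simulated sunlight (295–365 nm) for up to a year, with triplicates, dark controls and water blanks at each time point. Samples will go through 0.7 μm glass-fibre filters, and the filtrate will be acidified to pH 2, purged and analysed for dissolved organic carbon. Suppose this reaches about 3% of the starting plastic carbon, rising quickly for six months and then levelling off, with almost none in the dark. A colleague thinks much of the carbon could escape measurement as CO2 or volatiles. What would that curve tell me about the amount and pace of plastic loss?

Suppose the study reported that 3% of the plastic was lost and degradation stopped at six months, and this proved wrong despite clean blanks, dark controls and tight triplicates. The unseen step would be carbon leaving the dissolved pool, which happens in every illuminated flask and which none of those controls measures.

The plastic contains about 257 mg of carbon, so 3% is 7.7 mg, or roughly 150 mg/L. Those products remain under ultraviolet light for months, alongside peroxides and radicals that oxidise them further. Polypropylene photo-oxidation also directly yields CO2, CO and volatiles such as acetone. Acidifying and purging removes the CO2 and some of the volatiles.

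Only about 8 mg of escaped carbon would double the true loss, which is very plausible over a year. Likewise, removal of just 1% of the dissolved pool daily would give a curve that flattens over about six months, even with constant release from the plastic. Degradation could really slow, but this curve cannot show that.

The colleague is therefore probably right. The 3% is net dissolved accumulation and a lower bound on loss, and the plateau may well conceal continuing degradation. Amount and pace require weighing the recovered solids and measuring their carbon content at each time point, ideally with CO2 and volatiles measured in sealed, oxygen-replenished flasks.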